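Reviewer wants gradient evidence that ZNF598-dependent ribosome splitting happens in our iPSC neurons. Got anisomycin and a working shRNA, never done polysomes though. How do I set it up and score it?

I'd run ordinary gradients with and without low-dose anisomycin and score the shift from polysomes into 60S and 80S, which ZNF598 loss suppresses. The effect is uncertain in iPSC neurons and with partial knockdown, so pilot it and back it up with nuclease-resistant disome clearance. Borrow a local lab's fractionator and practise on HEK293 cells first.

1. Compare ZNF598 and non-targeting shRNA in three independent differentiations, starting with roughly 5 to 10 million neurons per gradient. Confirm knockdown by blot.

2. Start near 500 nM anisomycin (0.13 µg/ml) and use a time course to find where the lines separate best. If eS10 ubiquitination is weak, pilot 0.05 to 1 µg/ml. For clearance, treat for 15 minutes and collect untreated, treated, and 15 and 45 minute washout samples. Include 50 µg/ml once, as it freezes ribosomes with few collisions.

3. Rinse gently with cold PBS and lyse on ice in 20 mM HEPES pH 7.4, 100 mM KCl, 5 mM MgCl2, 1% Triton, 1 mM DTT and RNase inhibitor. Add 10 mM N-ethylmaleimide instead of DTT to samples for ubiquitin blots. Clear at 15,000 g for 10 minutes. Lysates can be snap-frozen.

4. For disome samples only, digest equal RNA, around 30 to 50 µg, with micrococcal nuclease and 1 mM CaCl2 for about 30 minutes at 25°C, then stop with 2 mM EGTA. Titrate the enzyme until untreated polysomes just collapse to 80S. Avoid EDTA, which dissociates ribosomes.

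5. Spin through 10 to 50% sucrose (10 to 35% for digests) in detergent-free buffer for about two hours at 40,000 rpm and 4°C in an SW41, then record A254.

6. Subtract a blank gradient and express polysomes, 60S and 80S as fractions of total ribosomal area. Compare lines, paired by differentiation. Knockdown should blunt both the polysome loss and the 60S and 80S gains. Keep halfmer shoulders out of the score, since anisomycin can produce them without ZNF598. In digests, score disome plus trisome area the same way, expecting it to persist after knockdown.

Neurons can have substantial stalled ribosomes at baseline, so subtract each line's untreated value. Compare untreated profiles too, because reduced ribosome loading can mimic a splitting defect. A second shRNA or resistant cDNA rescue establishes specificity, and ASCC3 knockdown links the effect to the splitting machinery.

If material is limiting, blot fractions for eS10 and the collision sensor EDF1, and add a poly(A) stalling reporter. Describe the result as ZNF598-dependent disassembly or clearance of collided ribosomes.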